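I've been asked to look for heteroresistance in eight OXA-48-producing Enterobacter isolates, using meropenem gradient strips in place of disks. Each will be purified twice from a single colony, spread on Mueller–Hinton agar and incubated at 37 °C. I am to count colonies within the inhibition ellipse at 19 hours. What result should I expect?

Mixed cultures are the obvious worry, but two rounds of purification should dispose of that. What bothers me is looking for rare, struggling cells at an hour chosen for the thriving majority. A process still under way can pass for one that will never happen. Mouse stem-cell models of the blood-brain barrier look leaky on the two-day human schedule, yet seal in about a week, for reasons unknown.

My survivors may be similarly behind, so I expect some clean ellipses that understate heteroresistance. Around meropenem disks, OXA-48-like producers can show nothing at 20 hours and colonies at 40. For strips I can only suspect it.

To find out, I'll photograph at 19 hours, enter clean ellipses as undetermined, and look again at 40. A susceptible strain with its own strip, and a meropenem–avibactam disk for each isolate, will stay in throughout. If their zones hold clear, I'll have grounds to doubt that drug decay alone explains any newcomers.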